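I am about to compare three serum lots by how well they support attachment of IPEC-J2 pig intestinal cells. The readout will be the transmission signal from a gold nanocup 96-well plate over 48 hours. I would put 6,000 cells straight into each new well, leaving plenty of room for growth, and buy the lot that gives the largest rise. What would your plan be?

A quick run could make a good serum lot look poor, when the faint signal really comes from the surface and the low cell number. With Caco-2 cells on these plates, 5,000–10,000 cells per well give sparse signals, and bare gold gives poorer attachment and less signal than a polyethyleneimine (PEI) coat. That advantage has not been established for IPEC-J2, but it is the place to start.

Put 50 µL of 100 µg/mL PEI in the wells and their cell-free blanks, and leave it for two hours at 37°C. Wash twice with sterile water so that no toxic free polymer remains, then plate 20,000 cells in 100 µL.

Because outcomes vary from lab to lab, begin with your current serum and compare PEI with bare gold in triplicate, following blank-corrected signal, coverage and viability for 48 hours. Carry PEI forward if it improves the first two without harming the third. The coat might affect how cells respond to serum, so test each lot in uncoated wells as well, and favour a lot that performs well on both.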